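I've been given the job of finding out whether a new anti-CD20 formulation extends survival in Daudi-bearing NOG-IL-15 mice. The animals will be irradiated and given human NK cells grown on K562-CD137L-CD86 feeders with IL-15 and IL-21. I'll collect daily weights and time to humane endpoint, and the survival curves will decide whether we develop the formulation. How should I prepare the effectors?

The natural choice is to keep cytokines in until injection, for maximum potency. But those cells make these mice lose weight within 24–48 hours, drastically with some donors. Animals could reach their endpoint for reasons unrelated to lymphoma, distorting my survival curves. A final 2–4 days without cytokines prevents that loss, and the cells still persist and attack Daudi with anti-CD20. I'll keep the daily weighing, starting before transfer, and for every arm I'll wash the cultures on day 11, rest them in cytokine-free medium, and inject on day 14.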